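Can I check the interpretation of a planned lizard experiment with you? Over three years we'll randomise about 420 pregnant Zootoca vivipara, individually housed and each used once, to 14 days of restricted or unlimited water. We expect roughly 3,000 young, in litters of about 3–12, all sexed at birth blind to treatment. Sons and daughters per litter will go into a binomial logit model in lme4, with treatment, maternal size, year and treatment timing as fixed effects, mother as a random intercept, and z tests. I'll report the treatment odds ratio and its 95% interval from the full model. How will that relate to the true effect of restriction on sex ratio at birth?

I'll start with whether litters of 3 to 12 could upset the model. The binomial likelihood already accounts for each litter's size, and the random intercept allows for extra variation between mothers. The approximations behind the fit and its z tests struggle with few clusters or rare outcomes, but here I have about 420 mothers and an outcome near one half. Any distortion should be small beside sampling error. The maternal variance may be estimated as zero, which would simply reduce the fit to ordinary logistic regression.

Next I wonder what else the handling does. Withholding water may alter feeding, basking, stress hormones and embryo survival, but those are routes by which restriction acts, so they belong in its total effect on sex ratio at birth. Individual housing is common to both arms and keeps the mother as the randomised unit.

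Sexing newborns is the remaining step. Errors shared by both arms would pull the estimate slightly towards no effect: a rough 5% error rate would turn an odds ratio of 1.30 into about 1.27. Creating an effect would require treatment to alter the trait used for sexing. That would merit validation in both arms if you use an indirect trait such as scale counts, but nothing stated points to it.

I therefore expect your odds ratio to be an approximately unbiased estimate of the causal effect of restriction on the odds of a newborn being male, with an interval that covers the truth about 95% of the time. With equal arms and little maternal variation, the standard error of the log odds ratio is roughly 0.075, so the interval will span a factor of about 1.16 either way, or nearly four percentage points. The estimate is conditional on mother, but should be almost identical to the population-average value. It won't by itself identify the mechanism behind any shift.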